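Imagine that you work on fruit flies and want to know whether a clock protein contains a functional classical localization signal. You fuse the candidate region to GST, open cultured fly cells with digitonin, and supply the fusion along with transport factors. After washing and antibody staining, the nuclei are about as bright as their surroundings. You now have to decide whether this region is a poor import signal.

Before you decide, ask why a washed, open cell has any cargo outside its nucleus. Free protein should have rinsed away. What remains may be stuck to cytoplasmic remnants, hiding perfectly good import.

So repeat the reaction with 0.01% Triton X-100 present throughout. You will object that Triton opens nuclei. At 0.25% it does, but at one twenty-fifth of that dose it can curb sticking and leave them able to concentrate cargo.

Use 2 µM Ran, an energy-regenerating system, and cargo, NTF2 and importins α and β1 at 1 µM each. Allow an hour at room temperature, then wash, fix and score thirty or more cells.

Experience with this is limited, and fly membranes may differ. Set it beside untreated mix and 1% BSA, imaged identically, and take the lowest background that leaves nuclei sealed. Sealed means that, after the hour, they exclude both a cargo-sized dextran and an antibody to an intranuclear protein, with no further permeabilization. Let 0.25% Triton be your positive control. Finally, show that import fails without receptors or energy.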